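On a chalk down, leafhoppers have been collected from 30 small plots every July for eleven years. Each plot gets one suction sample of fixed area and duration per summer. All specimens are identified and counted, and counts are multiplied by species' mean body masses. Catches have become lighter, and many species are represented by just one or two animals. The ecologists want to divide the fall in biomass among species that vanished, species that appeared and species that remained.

Those species caught only once or twice could easily be missed, and no second sample shows how often.

Suppose individuals are caught independently, so a species' count is Poisson with mean m. It is missed with probability q = exp(−m), and appears lost between two samples of an unchanged community with probability q(1 − q).

A baseline must reproduce that accident while excluding real change. Reshuffling pooled years with their totals preserved fails, because it reproduces any uniform decline. Two random halves of one catch, however, each have expected count m/2 and no time between them.

So, from N individuals, draw k from Poisson(N/2), requiring 0 < k < N. Put k random individuals in A and the remainder in B. Partition both ways: loss is minus the biomass of species unique to the first, gain is that unique to the second, and shared species supply the rest. This defines lag zero.

Since halving raises q, years must also be compared as halves, A with A and B with B. Departures from lag zero then estimate real change per half-sample.

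Clumping breaks the independence assumption and can make this baseline too small. Field validation is thin, so check against true replicates where possible.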